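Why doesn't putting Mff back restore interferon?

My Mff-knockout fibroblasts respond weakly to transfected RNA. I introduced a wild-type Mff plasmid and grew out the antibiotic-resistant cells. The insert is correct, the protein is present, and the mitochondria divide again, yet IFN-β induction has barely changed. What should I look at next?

Measure phosphorylation at Mff's AMPK site, serine 146 or your isoform's equivalent, normalize it to total Mff, and compare with parental cells. Stable expression can leave this site excessively phosphorylated, which permits fission while suppressing MAVS signaling. Protein on a blot and dividing mitochondria thus cannot certify your rescue. Repeat with transient wild-type Mff, stimulating about 24 hours after transfection alongside empty-vector controls, or make a stable line with non-phosphorylatable S146A. Support for this explanation is still thin, so confirm that IFN-β returns with either approach.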